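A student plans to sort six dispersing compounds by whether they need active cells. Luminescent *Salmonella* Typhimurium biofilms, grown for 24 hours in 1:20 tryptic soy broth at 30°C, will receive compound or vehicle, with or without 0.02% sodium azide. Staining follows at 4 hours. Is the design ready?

One condition is assumed to abolish an activity, but even a remnant can have large effects when its source is plentiful. Light-switched RNA editors leak in darkness because their abundant enzyme still works. Here, bacteria that remain responsive could put all six compounds in the metabolism-independent class, whatever their mechanisms.

The dose must change, because these biofilms need about 6% (w/v) azide for 2 hours. The student should track luminescence over time across 0.5–10%, then pretreat and assay at the lowest dose that sustains background. This is potentially lethal material, to be weighed in a hood and removed before acidic staining steps. Azide alone should preserve biomass, and a compound counts as needing active cells when its effect vanishes under azide and reappears after washout.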